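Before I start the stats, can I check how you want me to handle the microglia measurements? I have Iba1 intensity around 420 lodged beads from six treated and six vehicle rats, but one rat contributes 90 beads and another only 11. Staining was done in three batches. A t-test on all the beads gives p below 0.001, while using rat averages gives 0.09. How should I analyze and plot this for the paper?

Treat the rat as the experimental unit, so n is six per group. The t-test on all beads overstates the evidence because beads within a rat aren't independent.

I'd fit a mixed model to background-subtracted intensity, logged if skewed, with treatment and staining batch as fixed effects and rat as a random intercept. In R, that's lmer(intensity ~ treatment + batch + (1 | rat)), using lmerTest with Kenward-Roger degrees of freedom. This handles 90 versus 11 beads appropriately, so keep them all. Add section nested within rat if beads share sections. Rat averages adjusted for batch are a good, simpler cross-check.

First, tabulate treatment against batch. If each batch contains both groups, adjustment works. If the groups were stained separately, no model can untangle that, and you should restain a balanced set together.

Plot beads as faint points clustered by rat, overlay each rat's mean with a symbol for batch, and show the group estimates with 95% confidence intervals. Give both rat and bead numbers in the legend.

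Commit to the model before running it, and report the effect size, interval and exact p value. It may well stay near 0.09, which would mean the result is inconclusive. More rats would then help far more than more beads.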